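A brain slice darkened with Deep Space Black often ends up in the bin. The stain uses avidin to confirm that proteins have been tagged with biotin, and researchers assume that it spoils their later capture. Yet stained slices give much the same protein profiles as unstained ones, probably because hot detergent uncovers the firmly attached tags.

Microscopists can be equally pessimistic about passing frozen sections through alcohol and xylene. Free-floating fluorescent proteins do disappear, probably leaking from damaged cells. But tether one to a protein threaded repeatedly through the membrane, and it still traces a neuron's branches. In both trades, a well-secured marker survives rough handling.

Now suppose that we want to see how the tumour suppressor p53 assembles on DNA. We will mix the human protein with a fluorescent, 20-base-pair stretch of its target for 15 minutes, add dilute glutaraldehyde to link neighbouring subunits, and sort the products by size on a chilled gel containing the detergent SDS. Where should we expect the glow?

Once again, a marker must pass through a treatment that seems sure to remove it, and intuition tends to underrate how much stays behind. The DNA is now the marker, and SDS the ordeal. Since glutaraldehyde barely reacts with double-stranded DNA, most of us would predict that all the glow races to the bottom. We might never look higher, and so never learn which assemblies hold DNA.

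Free DNA does run ahead, but bound DNA also lights up the four-subunit form of p53, near 260 kDa, and fainter bands at its multiples. Unlike the tissue markers, it has no known tether, and may be either bonded or trapped. To see it, fix with fresh 0.025% glutaraldehyde for 20 minutes, skip the customary heating as a precaution, and run the gel at 4°C. Scan for fluorescence, stain for protein, and overlay the pictures to read both the size of each assembly and whether it carries DNA.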